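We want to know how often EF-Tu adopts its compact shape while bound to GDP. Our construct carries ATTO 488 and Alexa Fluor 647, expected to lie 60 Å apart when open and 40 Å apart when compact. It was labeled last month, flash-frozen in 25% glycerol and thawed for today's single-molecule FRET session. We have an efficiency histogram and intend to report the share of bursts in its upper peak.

Start from how molecules enter that peak. Efficiency is E = 1/[1 + (R/R₀)⁶], so with R₀ = 53 Å, open molecules appear near 0.32 and compact ones near 0.84. Freezing and thawing this labeled protein, even in glycerol, can add a third population at 0.9–1. Because peaks are broad, it merges with the compact one.

Let f be the artifactual fraction and p the true compact fraction. All of f counts as compact, as does a share p of the remainder, giving

apparent compact fraction = f + (1 − f)p.

For illustration, f = 0.2 turns p = 0.10 into 0.28. One peak area cannot determine both unknowns. You cannot borrow f from another tube, because the artifact arises unpredictably, and discarding bursts above 0.9 also discards real compact molecules.

The solution is to remove the source of f. Label a small batch, keep it dark on ice, and measure promptly without freezing. Treat frozen aliquots as backups. Test each with GDP, selecting doubly labeled molecules, and reject it if its fraction above 0.9 exceeds the never-frozen reference by more than fresh replicates vary.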